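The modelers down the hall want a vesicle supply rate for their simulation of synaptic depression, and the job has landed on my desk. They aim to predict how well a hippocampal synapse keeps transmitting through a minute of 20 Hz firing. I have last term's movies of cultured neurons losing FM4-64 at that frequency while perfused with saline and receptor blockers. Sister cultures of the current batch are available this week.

Whatever bias is in my number will end up in their prediction. The movies show dye leaving, which matches fusion only when vesicles empty before being retrieved. FM4-64 is slow to leave lipid, and moving saline does not guarantee its escape. Since k(observed) is roughly k(true) times the fraction lost per fusion, half-emptied vesicles would halve my supply rate and make the simulated synapse depress too much.

I cannot recover that fraction from the old movies, so I need new ones. What matters most is having about 1 mM Captisol, a dye scavenger, flowing with the blockers from the wash until stimulation ends. Published experience is mixed, so I will test FM4-64 with and without it, and FM2-10 with it. Should that faster-dissociating dye still lead, clearance needs more work.

Once the dyes agree, I will take runs with stable baselines, subtract the signal left after a closing 100 seconds at 20 Hz, normalize, and calculate fractional loss per second in 20-second windows. The readily releasable pool empties within seconds, so I will label the parameter as reserve recruitment.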